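Dear Student,

Whatever we apply to a living thing to measure it may also change it. Consider SiR-actin, a stain for the cell's internal scaffolding. In live HeLa cells, even low doses can make the surface bulge, probably because the stain grips and stabilises filaments. Division may run on time while the shapes being measured are distorted. Only unstained cells show the original outline. Now to your project.

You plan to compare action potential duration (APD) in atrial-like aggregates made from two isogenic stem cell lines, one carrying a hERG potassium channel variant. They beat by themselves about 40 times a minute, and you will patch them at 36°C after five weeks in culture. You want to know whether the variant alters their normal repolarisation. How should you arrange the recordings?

You will want to standardise the rate, which means imposing something on every preparation. Controls that share an intervention cannot expose its effects. A stimulus, like the stain, could reshape your subject while everything looks healthy.

The direction has to come from cardiac physiology. In other stem-cell-derived clusters, pacing can hide an APD difference, probably because beats are triggered before the lines drift apart in voltage late in diastole. For atrial aggregates this is only a suspicion, but you could wrongly clear the variant.

So record two minutes of spontaneous beating first, without holding current. Analyse APD, upstroke velocity and take-off potential, the voltage just before each upstroke, and compare aggregates with similar cycle lengths. Then pace at 1 Hz, and slower where possible, since fast rates selectively lose long-APD preparations. If masking operates here, the APD and take-off differences should shrink under stimulation.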